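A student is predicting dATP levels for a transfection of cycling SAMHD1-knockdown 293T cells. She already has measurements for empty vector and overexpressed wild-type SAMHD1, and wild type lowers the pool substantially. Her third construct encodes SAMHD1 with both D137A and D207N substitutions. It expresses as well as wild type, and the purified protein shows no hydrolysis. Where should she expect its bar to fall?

Predicting an intermediate bar from D137A alone would put the pool too low. At steady state, a simple model balances synthesis S against consumption cP and hydrolysis hP, giving the pool P = S / (c + h).

Overexpressed regulatory mutants can contribute to h despite looking inactive when purified, provided their catalytic site is intact. This construct also carries D207N, which breaks that site. It adds nothing to h, so the ordinary prediction stands, and P should be near empty vector. Results with SAMHD1 mutants vary among labs, so she should confirm this across independent transfections.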